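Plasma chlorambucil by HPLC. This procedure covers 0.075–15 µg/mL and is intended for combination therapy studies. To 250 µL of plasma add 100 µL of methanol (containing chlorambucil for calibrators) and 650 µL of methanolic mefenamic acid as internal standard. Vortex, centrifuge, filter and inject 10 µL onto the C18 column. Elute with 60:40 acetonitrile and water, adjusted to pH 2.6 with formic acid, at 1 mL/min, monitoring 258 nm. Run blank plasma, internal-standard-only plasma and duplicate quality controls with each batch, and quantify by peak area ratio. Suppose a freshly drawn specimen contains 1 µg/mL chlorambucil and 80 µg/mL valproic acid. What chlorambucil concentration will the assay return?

Valproic acid is present at 80 times the concentration of chlorambucil by mass, or roughly 170 times on a molar basis. It will be extracted into the methanol and, being uncharged at pH 2.6, retained on C18. It is therefore reasonable to ask whether it could add to either measured peak. Overlap with chlorambucil would raise the result, whereas overlap with mefenamic acid would lower it.

For either to happen, valproic acid must both co-elute and absorb appreciably at 258 nm. It is a saturated, branched fatty acid whose only chromophore is a carboxyl group, which absorbs weakly near 210 nm and negligibly at 258 nm. Chlorambucil has an amino-substituted aromatic ring that absorbs strongly at this wavelength, with a molar absorptivity roughly ten thousand or more times greater. Even exact co-elution would thus add only around one or two percent at most, as a rough estimate, which is within ordinary assay imprecision. Mefenamic acid is also a strongly absorbing aromatic compound, so its peak is similarly unaffected.

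Nor is the amount enough to disturb the separation. After the fourfold dilution, a 10 µL injection contains about 200 ng of valproic acid, far below the capacity of an analytical column. Any competition for albumin binding is immaterial, because methanol denatures the protein and releases bound drug, so the method measures total chlorambucil.

The assay will return approximately 1 µg/mL chlorambucil, comfortably within the calibrated range. The chromatogram should show the usual chlorambucil and internal standard peaks, with essentially the same area ratio as a 1 µg/mL calibrator. Read the concentration directly from the calibration line, since calibrators undergo the same dilution, and report it without any correction for valproic acid.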